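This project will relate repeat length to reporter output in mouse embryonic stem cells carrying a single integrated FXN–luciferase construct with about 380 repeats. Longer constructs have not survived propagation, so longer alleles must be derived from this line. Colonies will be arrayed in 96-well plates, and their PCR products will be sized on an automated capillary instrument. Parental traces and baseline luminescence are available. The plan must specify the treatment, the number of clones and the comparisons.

**Treatment.** Cells will receive wild-type Cas9 ribonucleoprotein with one guide cutting unique sequence about 15 bp from the tract. A nickase would spare the flanks but may leave us no expanded clones to analyze, because its effectiveness at C9orf72 cannot be assumed for FXN. Cutting should leave most tracts intact and lengthen about 3% by roughly 100–240 copies.

**Sample size.** We will pick 288 colonies, anticipating eight or nine expansions. That rate rests on little evidence, and outcomes vary across labs. We will therefore re-estimate the frequency p from the first plate and pick at least ln(0.05)/ln(1−p) colonies, which gives a 95% chance of one or more. If that plate has none, we will plan for 1%, or about 300.

**Scoring.** Traces will be compared with parental DNA and untreated subclones. Absent peaks will be recorded as unresolved. Long reads must confirm length, purity and mosaicism.

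**Comparison.** We will sequence both flanks and compare expanded clones with cut but unexpanded siblings, since cut-site indels are common and could themselves alter luminescence.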